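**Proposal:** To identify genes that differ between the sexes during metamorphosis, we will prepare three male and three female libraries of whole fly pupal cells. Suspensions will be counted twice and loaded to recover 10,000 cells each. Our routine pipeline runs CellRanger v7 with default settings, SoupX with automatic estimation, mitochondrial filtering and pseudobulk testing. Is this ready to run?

**Review:** The size of each library's correction will depend on a set of objects that software has selected and nobody has inspected. When such a set includes objects made mostly of background, the good ones can be judged dirtier than they are, and too much is subtracted from them.

Here the selection is CellRanger's. It can call far more cells than the loading should yield, and the extra low-UMI barcodes can raise SoupX's estimate severalfold, probably because many hold little besides ambient RNA. Only some libraries may be affected. If those happen to be mainly male, overcorrection could pass for female-biased expression, and later filtering would not restore the counts.

Please add a checkpoint before SoupX. Wherever calls well exceed 10,000 and the log-UMI histogram has a separate low peak, rerun with `--force-cells=12000`. Confirm that a remnant of the peak survives, showing that the cap reaches past the good cells, and try 14,000 if it doesn't. Remove that remnant at each library's own trough, sparing any cluster with markers of its own. Then recluster and estimate contamination.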